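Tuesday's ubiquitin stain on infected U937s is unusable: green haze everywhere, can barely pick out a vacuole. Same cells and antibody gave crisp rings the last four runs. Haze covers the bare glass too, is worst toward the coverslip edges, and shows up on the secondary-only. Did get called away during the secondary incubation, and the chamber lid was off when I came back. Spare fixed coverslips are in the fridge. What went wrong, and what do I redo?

The secondary almost certainly dried onto the coverslips while the lid was off. Evaporation starts at the edges and leaves antibody stuck to glass and cells alike, which also explains the hazy secondary-only control. Redo just the staining on your spares, as there's no need for a new infection.

- Check that the spares stayed submerged, then permeabilize and block as usual and keep the antibody dilutions that worked before.
- Spin the secondary at top speed in a microfuge for five to ten minutes and make a fresh dilution from the supernatant.
- Incubate each coverslip face down on about 50 µl on Parafilm, in a closed, dark box with wet tissue.
- Wash three times for five minutes, moving coverslips one at a time so none sits dry, and include a secondary-only control again.

If that control is clean, you're done. If the haze returns despite staying wet, make fresh blocking buffer and try another secondary aliquot before using more spares, testing on a blank coverslip since the haze shows on bare glass.

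Dried antibody rarely washes off well, so I wouldn't score Tuesday's set, even in the clearer centers, where faint rings could be missed. Next time you're called away, drop the coverslips into PBS, where they can safely wait, or close the box and put it in the fridge.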